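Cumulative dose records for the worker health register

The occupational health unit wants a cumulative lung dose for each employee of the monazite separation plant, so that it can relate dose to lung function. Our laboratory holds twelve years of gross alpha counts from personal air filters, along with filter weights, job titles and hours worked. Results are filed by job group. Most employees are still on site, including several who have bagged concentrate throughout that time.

Establish thorium intake first, checking the most exposed workers by bioassay. Air records can run severalfold low and misrank colleagues, distorting any dose-response slope.

1. Measure the activity median aerodynamic diameter and verify sampler efficiency. Seven-hole heads can miss half or more at 10 µm and above.
2. Divide counts by (1 − P/100), because dust absorbs alpha particles. P ≈ 30.3L − 4.90L² + 0.283L³, with loading L in mg/cm².
3. Take arithmetic group means, since intake accumulates. Review groups whose geometric standard deviation reaches 2.5, and resample highly exposed individuals, since colleagues differ.
4. Multiply concentration by hours and breathing rate (1.2 m³/h for light work, 1.7 for heavy). Divide chain alpha activity by six for thorium-232, assuming equilibrium.
5. Select workers with long service, suspected abnormal intakes or doses nearing 5–6 mSv annually. Confirm that predicted signals exceed detection limits and the dietary background of unexposed controls. Urine ICP-MS detects 0.002–0.01 mBq/day, while lung counting needs roughly 10–30 Bq.
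6. Collect repeated 24-hour urines, since one is uncertain by a factor of about 1.6. Add lung counts where feasible.
7. Predict each result for 1 Bq/day over that worker's service, using current ICRP models, Type S absorption, nose breathing and measured particle size. Divide the background-corrected result by this prediction to obtain Bq/day.
8. Vary particle size, mouth breathing and dissolution. The first two mainly shift intake, while slower dissolution strongly raises urine-based dose.
9. Compare with air estimates for the same years, because bioassay averages the whole history. If disagreement persists, investigate sampling, grouping and respirator use, then reassess that person's intake before calculating lung dose.

Apply no blanket multiplier, because evidence for the shortfall comes from one industry and depends on models. Where doses are low, prefer corrected air estimates.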